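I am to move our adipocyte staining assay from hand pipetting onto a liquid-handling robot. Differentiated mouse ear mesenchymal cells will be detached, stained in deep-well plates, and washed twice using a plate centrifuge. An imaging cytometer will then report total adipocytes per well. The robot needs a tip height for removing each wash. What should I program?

The obvious program draws off everything above the pellet. That would send adipocytes to waste, because ear mesenchymal cultures yield floating ones. Yet cultured adipocytes pellet in some preparations, so I can't assume the surface holds them all.

I'll spin a few wells, inspect the top, middle and bottom for nucleated, lipid-rich cells, and compare numbers and diameters with a mixed, unspun well. Tip heights can follow from that. My program will collect and wash the floating layer, and preserve the pellet too wherever it holds adipocytes.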